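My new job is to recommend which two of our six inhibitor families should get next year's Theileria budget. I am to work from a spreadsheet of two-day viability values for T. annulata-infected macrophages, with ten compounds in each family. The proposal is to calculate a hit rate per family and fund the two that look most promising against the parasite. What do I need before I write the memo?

The ranking depends on what I call a hit, and this spreadsheet only tells me how the macrophages fared. That would serve for buparvaquone, which brings down host growth and parasites together. But MC2646 achieves a similar fall in load with host cells growing normally for days, and its close relatives do much the same in macrophages over two days. Related compounds can thus be missed together. I don't know whether any of our families behaves that way, but one that did would come last in my table despite being active.

I therefore need parasite counts for all sixty compounds. Confirming only the current leaders would leave the error untouched, because the missed compounds would be among the rejects.

I will ask for 48-hour exposures at 10 µM, with vehicle and 50 ng/mL buparvaquone alongside. We will stain with DAPI for DNA and anti-H3K18me1 for parasite nuclei, then collect 30 fields per condition. I want at least 50 cells scored per condition, in three experiments, with host numbers recorded too. My working figure will be parasite nuclei per cell as a fraction of the vehicle value.

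I should fix the calls now. A drop seen with both stains, with host numbers like vehicle, counts toward the family's hit rate. A drop accompanied by fewer macrophages sends the compound for toxicity testing in uninfected cells before I credit it. No drop, in a run where buparvaquone works, goes in as no reduction at that dose and time. If buparvaquone shows nothing either, I enter no result and we rerun it.

The memo will speak of lower load in culture, since these images say nothing about whether residual parasites live or whether cattle would benefit. The microscope time is small beside a year spent on the wrong families. I will book it today and rank the families once the counts are in.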